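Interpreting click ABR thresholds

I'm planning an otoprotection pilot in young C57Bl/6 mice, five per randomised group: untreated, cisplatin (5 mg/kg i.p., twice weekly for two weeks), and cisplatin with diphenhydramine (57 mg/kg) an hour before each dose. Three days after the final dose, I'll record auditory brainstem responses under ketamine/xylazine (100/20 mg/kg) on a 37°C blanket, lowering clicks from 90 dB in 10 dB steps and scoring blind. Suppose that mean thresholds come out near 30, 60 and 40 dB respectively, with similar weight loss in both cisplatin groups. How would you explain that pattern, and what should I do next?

I see a 30 dB loss with cisplatin and only 10 dB with pretreatment, so I'm asking what besides protection could produce that gap.

Could diphenhydramine alter the recording itself? It is sedating and anticholinergic, but its half-life in mice is a few hours at most, and 72 hours will have passed. Doses several days apart shouldn't accumulate. Early ABR waves also resist sedation, and any depression would tend to raise thresholds, so a lingering 20 dB improvement is implausible. Ketamine/xylazine and cooling can affect responses, but all groups share the anaesthetic and blanket.

Could pretreatment change cisplatin exposure? Giving it an hour earlier avoids mixing in the syringe, and both drugs dissolve in saline, so there is no need for DMSO, which inactivates cisplatin. Similar weight loss argues against wholesale inactivation or much better general health. Diphenhydramine can, however, inhibit organic cation transport in the kidney as well as the cochlea, and this large dose might lower body temperature while cisplatin circulates. Those could be routes to real protection, so they leave the mechanism open without undoing the result. I would check tolerability first, since 57 mg/kg approaches the acutely lethal range in mice if given intraperitoneally.

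Then I consider the clicks. They miss much of the high-frequency damage, and 10 dB steps are coarse, but the gap spans two steps. The strain's age-related loss should be small over this period in young, randomised mice.

I would read the pattern as partial protection by diphenhydramine, about 20 dB, against cisplatin hearing loss. Next I'd confirm it with baseline and later tone-pip ABRs at 8 to 32 kHz in 5 dB steps, otoacoustic emissions and outer hair cell counts, including lower doses and a diphenhydramine-only group. I'd measure temperature, kidney function and cochlear platinum to explore mechanism, then check that cisplatin still controls tumours.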